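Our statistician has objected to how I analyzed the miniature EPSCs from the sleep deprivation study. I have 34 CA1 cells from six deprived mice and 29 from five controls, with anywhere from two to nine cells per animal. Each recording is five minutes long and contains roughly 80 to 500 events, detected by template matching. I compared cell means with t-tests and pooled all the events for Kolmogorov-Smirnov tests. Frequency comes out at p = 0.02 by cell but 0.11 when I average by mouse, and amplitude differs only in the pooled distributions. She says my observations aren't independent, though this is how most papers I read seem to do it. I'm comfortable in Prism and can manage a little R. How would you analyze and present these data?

Your statistician is right, common as the practice is. Cells from one mouse are related, and pooling thousands of events lets trivial differences reach significance. I'd use a mixed model with mouse as a random effect.

Make one row per cell containing mouse ID, group, frequency and median amplitude. In R, load lmerTest and fit `m <- lmer(log(freq) ~ group + (1|mouse), data = d)`, then repeat for amplitude and check the residuals. With emmeans, `confint(pairs(emmeans(m, "group", type = "response")))` gives the ratio between groups and its 95% interval. Use Kenward-Roger degrees of freedom, which need pbkrtest installed. A singular fit means the mouse variance was estimated at zero, so show the mouse-average analysis alongside it. Prism's nested t-test on logged values is a good alternative.

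Plot cells as small dots grouped by animal, with mouse means overlaid, and report both sample sizes. Keep cumulative distributions as illustrations, averaging cell curves within each mouse and then across mice, and drop the Kolmogorov-Smirnov tests.

The frequency p-value will probably fall between your two, so commit to the model first and emphasize the interval. For now, you have a possible frequency change and no convincing amplitude effect. If you need a firmer answer, plan a new cohort, where extra mice will help more than extra cells.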